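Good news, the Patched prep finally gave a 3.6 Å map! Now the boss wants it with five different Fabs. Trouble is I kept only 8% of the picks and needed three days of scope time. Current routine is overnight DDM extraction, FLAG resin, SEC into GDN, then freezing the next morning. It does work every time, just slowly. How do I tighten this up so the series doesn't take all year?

I'd first compress the prep into one day. Keeping 8% of picks isn't unusual, but a night in DDM and another before freezing are your likeliest avoidable sources of damage.

- Extract for 1 to 2 hours in 1% DDM with 0.2% CHS, bind FLAG for an hour, and exchange into 0.02% GDN on the resin. Run SEC and freeze the peak center that afternoon.
- Test this on half a pellet against your old routine, comparing SEC profiles and a few hundred movies each. If it's no better, try extracting in LMNG/CHS.
- Check your rejected picks now. Empty micelles and ice call for retraining Topaz on your good particles, while damaged particles point to the prep or the air-water interface. Sparse holes need more concentrated protein.
- Confirm each Fab binds by analytical SEC, then split one prep, adding a 1.5-fold molar excess before the final column. The Fabs should help alignment, so you may need fewer particles.
- Screen all five in one session, then collect using beam-image shift and live processing. Stop when each map answers the question, since about 4 Å usually places an epitope.

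Take the best-behaved Fab through first, freezing spare grids. If the faster prep gains you nothing, keep your reliable routine and save the time on picking and collection.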